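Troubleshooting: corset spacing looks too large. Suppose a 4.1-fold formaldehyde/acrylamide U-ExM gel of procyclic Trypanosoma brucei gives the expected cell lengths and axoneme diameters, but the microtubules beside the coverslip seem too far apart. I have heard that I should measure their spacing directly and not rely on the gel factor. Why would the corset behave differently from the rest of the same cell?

The cause is unsettled. The likely explanation is that structures expand by different amounts according to their composition. Alternatively, the electron microscopy reference is too low, or the corset spreads as cells flatten on glass. The mismatch itself is established: this spacing is about a quarter wider than the reference times the gel factor. Direct measurement gives the expanded spacing whatever the cause. Search the full Fourier spectra of about ten flat patches, take the reciprocal frequency of the strongest periodic band, and report it in expanded nanometres beside your factor of 4.1.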